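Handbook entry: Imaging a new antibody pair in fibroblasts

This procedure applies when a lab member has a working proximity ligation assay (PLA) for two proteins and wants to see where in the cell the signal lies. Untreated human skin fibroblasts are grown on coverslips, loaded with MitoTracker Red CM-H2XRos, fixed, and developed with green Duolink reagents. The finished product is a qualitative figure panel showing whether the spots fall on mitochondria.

One stained set is enough for this job. MitoTracker Red CM-H2XRos can lower PLA spot numbers, so experiments that compare counts need parallel coverslips without it. This panel shows only location, and there is no count to bias.

1. Load live cells with 500 nM dye for 30 minutes. Labeling requires living cells, and this dose can leave enough spots to locate.
2. Include a coverslip that will receive no primary antibodies and, ideally, cells lacking one target. These reveal nonspecific signal.
3. Fix in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100, which preserves the cells and lets the antibodies enter.
4. Carry all coverslips together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, so that the controls are comparable.
5. Mount with DAPI to mark the nuclei, and image samples and controls with identical settings so that background can be judged fairly.
6. Overlay the green and red channels in single optical planes. A projection can make a spot above a mitochondrion appear to lie within it.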